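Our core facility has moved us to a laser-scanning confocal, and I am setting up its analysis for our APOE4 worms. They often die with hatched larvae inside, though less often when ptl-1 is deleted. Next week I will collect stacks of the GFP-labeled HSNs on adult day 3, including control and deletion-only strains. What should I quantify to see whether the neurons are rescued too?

Most people would first count missing cells and blebbed, beaded or absent processes. Keep that as a separate score, confirming losses by differential interference contrast, but it tracks dysfunction inconsistently. Soma measurements mislead because the deletion itself changes them. Sterilize every imaging group with FUdR at mid-to-late L4 and compare the percentage of proximal axons showing extra right angles, unusual diagonals or anterior hooks. Despite looking developmental, these become commoner in adults. This approach comes from one laboratory's epifluorescence work, so validate your genotype ranking against internal hatching in untreated siblings.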